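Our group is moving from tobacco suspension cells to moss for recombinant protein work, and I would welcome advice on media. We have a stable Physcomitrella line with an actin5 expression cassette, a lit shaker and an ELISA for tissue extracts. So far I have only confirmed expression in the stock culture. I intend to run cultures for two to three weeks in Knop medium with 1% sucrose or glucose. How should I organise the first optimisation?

Leave out the sugar. Non-photosynthetic suspension cells need it, but illuminated moss feeds itself. With actin5 expression, either sugar at 1% can cost you most of the protein over a run that long, and glucose is unlikely to repay you in biomass.

Make your baseline Knop medium with microelements and 1 g/L MES at pH 5.5, seeded at roughly 100 mg dry weight per litre. The first variable to test is auxin, so grow at least three cultures with 10 µM 1-naphthaleneacetic acid and three without. Although auxin and sugar both encourage fast-growing caulonema, they push production in opposite directions, so the microscope cannot choose your medium.

Record tissue product, biomass and nitrate until your last possible harvest date. Multiply product per gram of fresh weight by harvested fresh weight, and harvest where that total peaks. If auxin helps, vary the addition day next, starting early.

The sugar warning rests on a single line and protein. To check it, keep sugared and sugar-free cultures side by side throughout, because they may be indistinguishable after one week.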